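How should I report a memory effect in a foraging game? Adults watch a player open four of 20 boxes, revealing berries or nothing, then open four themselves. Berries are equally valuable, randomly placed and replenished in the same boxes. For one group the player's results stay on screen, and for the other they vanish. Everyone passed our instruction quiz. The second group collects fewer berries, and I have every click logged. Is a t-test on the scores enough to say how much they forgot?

Scores like these arise from what people remember and what they try to do, and clearing the screen can change both. A minority of adults may start reproducing the whole demonstration, empty boxes included, even after practice and a passed quiz. They remember every location, yet pull the mean down much as forgetting would. A t-test cannot tell the difference, so classify your players first.

Check that both groups had the same spread of demonstrations, from zero to four hits. For each person, count berry boxes skipped (M) and empty boxes reopened (F), then plot the two rates and look for a separate cluster.

Now comes the essential part. Mark rounds where all four choices match the demonstration, leaving out four-hit rounds, where that is correct play. Separately mark rounds avoiding all four boxes, leaving out zero-hit rounds. Call someone a habitual copier or avoider if they do it on at least half their eligible rounds. Compare how common each is in your two groups, and try other cutoffs in light of the distribution.

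To check for luck, use 1/C(N−h, k−h), where C counts combinations, with N boxes, k picks and h hits. Someone who remembers two hits and guesses the rest matches your demonstration with probability 1/C(18, 2), or 1/153. Also plot errors against h. Copying errors vanish after perfect demonstrations, whereas forgotten hits still show there.

Finally, compute expected berries lost as (1−p)M + pF, where p is the chance that an undemonstrated box pays. Report the group gap with everyone included, then without habitual copiers. If it mostly closes, it points to them, though only descriptively, since the condition affects who copies.

Clicks won't tell you whether copiers saved effort, assumed a recall test or forgot the outcomes. Next time, test location and outcome recall separately and ask what they intended.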